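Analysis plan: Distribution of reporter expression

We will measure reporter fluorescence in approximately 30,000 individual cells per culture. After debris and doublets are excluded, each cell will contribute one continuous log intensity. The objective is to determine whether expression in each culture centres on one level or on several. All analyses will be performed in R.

The customary first analysis is to inspect a default violin plot. We will not classify cultures that way, because `vioplot` can blend equal groups some 2.5 within-group standard deviations (SD) apart into one bulge, even at our sample size.

The primary analysis will be Hartigan's dip test, `diptest::dip.test`, on unrounded values, with p < 0.05 taken as evidence against unimodality. A smooth violin will not overrule it.

Figures will pair `DataVisualizations::MDplot` with a narrow-bin histogram and a reference Gaussian (centre, median; SD, IQR/1.349). Shoulders will count as suggestive only. Apparent features will be checked against quantiles, range and D'Agostino's skewness test.

Because sensitivity depends on group proportions and software, we will establish our own. One-group samples and mixtures separated by 2 to 3 SD will be simulated at our sample size, 100 times each, and analysed identically.

Reports will identify the functions used. Negative findings will read "no evidence of multimodality", state the detectable separation and make no claim that the cells form one population.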